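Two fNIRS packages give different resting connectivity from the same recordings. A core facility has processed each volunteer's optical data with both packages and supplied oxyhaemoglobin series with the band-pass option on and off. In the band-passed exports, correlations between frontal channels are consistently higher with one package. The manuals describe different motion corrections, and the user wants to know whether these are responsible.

Verify the filtering before blaming motion correction, because an export can be labelled with a step that was skipped. For each package, subtract the "off" series from the "on" series. A maximum absolute difference of zero means the option changed nothing. Plot spectra at the recording's sampling rate and look for strong attenuation above the upper cutoff. If the packages differ, apply one filter to both unfiltered exports and recompute each volunteer's gap in arctanh(r). Report how much the gap changed, then test motion correction against what is left.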